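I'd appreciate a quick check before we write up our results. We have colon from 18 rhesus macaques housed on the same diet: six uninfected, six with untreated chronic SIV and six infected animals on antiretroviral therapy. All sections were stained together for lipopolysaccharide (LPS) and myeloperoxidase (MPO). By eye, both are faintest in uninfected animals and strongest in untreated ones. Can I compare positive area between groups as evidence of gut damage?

Yes, that comparison suits your design. These stains mislead when they are used to rank species with different normal levels. A healthy African green monkey, for example, can have as much colonic LPS and MPO as some chronically infected rhesus while its epithelium remains intact. Your three groups are all rhesus, with uninfected controls stained alongside, so that difficulty does not arise.

Code the slides so that the scorer cannot identify the groups. Photograph about 9–12 fields of lamina propria per animal at 200×, keeping the imaging settings and each marker's detection threshold constant. Calculate 100 × positive area / tissue area and average the fields to obtain one value per marker per animal. Compare the three groups with the animal as the unit, and show individual values along with confidence intervals for the differences.

If the numbers bear out your impression, report the increase over uninfected controls as evidence of gut damage, and the lower values in treated animals as consistent with less damage under therapy.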